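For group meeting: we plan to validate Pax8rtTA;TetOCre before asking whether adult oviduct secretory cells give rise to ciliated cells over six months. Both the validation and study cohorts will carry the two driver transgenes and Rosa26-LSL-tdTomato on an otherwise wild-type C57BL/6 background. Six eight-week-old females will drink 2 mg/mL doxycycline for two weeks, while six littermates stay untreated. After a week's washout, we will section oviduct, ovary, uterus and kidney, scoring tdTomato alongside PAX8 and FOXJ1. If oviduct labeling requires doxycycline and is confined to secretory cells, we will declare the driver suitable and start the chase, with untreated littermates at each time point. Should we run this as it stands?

You want a red ciliated cell at six months to mean that its ancestor was secretory during the doxycycline pulse. The most direct way for that to fail is labeling of ciliated cells at the outset, and scoring tdTomato against both PAX8 and FOXJ1 after washout tests this in the tissue that matters. Another is recombination without doxycycline, which could accumulate with age and escape a short validation. Your untreated littermates at every chase point would reveal that.

Lingering doxycycline or Cre could stretch the pulse, and untreated animals would not report it. However, a week is a reasonable washout, and a short tail of activity in a driver restricted to secretory cells would mostly label more secretory cells. That should hardly alter a six month interpretation. Incomplete labeling would reduce the number of cells you follow, but would not create false conversions.

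What about activity elsewhere? Kidney and uterine epithelium are expected to label, and you are examining both, along with the ovary. There could be other sites that you haven't sampled. Those would matter if Cre were deleting tumor suppressors or activating an oncogene, since disease elsewhere could cut the chase short. Here it only switches on a fluorescent reporter in otherwise wild-type mice, and distant cells are an implausible source of oviduct ciliated epithelium. The validation and study cohorts also share the same reporter and background, so you aren't assuming that recombination at one floxed locus predicts another.

I think it unlikely that a driver passing this validation would mislead you on this lineage question. Run it as it stands, and start the chase if your criteria are met.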